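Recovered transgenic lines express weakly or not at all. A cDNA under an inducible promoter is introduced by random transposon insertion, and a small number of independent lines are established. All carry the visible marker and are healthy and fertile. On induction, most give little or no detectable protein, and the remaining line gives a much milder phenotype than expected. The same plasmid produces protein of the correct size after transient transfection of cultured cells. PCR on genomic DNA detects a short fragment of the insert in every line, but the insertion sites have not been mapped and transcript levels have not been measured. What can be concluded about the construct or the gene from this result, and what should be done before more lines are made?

Little can yet be concluded about the gene. The plasmid can make protein, but a short PCR does not establish intact insertions. Position effects are likeliest, followed by poor induction, selection against strongly expressing insertions because leak is toxic, or rearrangement.

Before making more lines:

1. Test induction with a known responsive reporter, and include transfected cell lysate on the blot.
2. Measure induced and uninduced transcript by RT-qPCR. Low RNA suggests silencing or a damaged cassette, while abundant RNA suggests poor translation or unstable protein.
3. Amplify and sequence the whole cassette, and map insertions by inverse PCR.

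If intact insertions are silent, use a validated landing site or insulators. If transformants were unusually scarce or inserts are mutated, suspect toxicity and add a recombinase-removable stop cassette.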